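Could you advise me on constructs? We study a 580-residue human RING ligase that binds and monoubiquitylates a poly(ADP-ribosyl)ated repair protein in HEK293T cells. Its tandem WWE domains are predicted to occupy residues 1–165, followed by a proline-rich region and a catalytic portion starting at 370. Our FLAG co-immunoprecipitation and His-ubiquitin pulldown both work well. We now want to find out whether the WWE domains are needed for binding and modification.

Make residues 166–580 first, after checking that the cut clears the second fold. This takes out both WWE domains while preserving the proline-rich region. Substituting their conserved tryptophans could disable a ligase that functions with no WWE domains at all, and starting at 370 could discard sequence needed for binding. Either would suggest a false requirement.

1. Transfect the new construct, wild type, a RING-dead control and empty vector, adjusting DNA to equalize ligase levels.
2. Score binding with FLAG beads. Separately, blot the His-ubiquitin pulldown for your repair protein, judging the signal against the two negative controls.
3. Take preserved activity as evidence that the domains are dispensable in this setting. If activity drops, test self-ubiquitylation and neighbouring boundaries before concluding anything.
4. Only then use the isolated domains, the core and surface substitutions to map contacts. A working deletion outweighs a failing point mutant on necessity.

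Test dependence on poly(ADP-ribose) in its own experiment, for example by inhibiting its synthesis, because another part of the ligase may also recognize the polymer.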